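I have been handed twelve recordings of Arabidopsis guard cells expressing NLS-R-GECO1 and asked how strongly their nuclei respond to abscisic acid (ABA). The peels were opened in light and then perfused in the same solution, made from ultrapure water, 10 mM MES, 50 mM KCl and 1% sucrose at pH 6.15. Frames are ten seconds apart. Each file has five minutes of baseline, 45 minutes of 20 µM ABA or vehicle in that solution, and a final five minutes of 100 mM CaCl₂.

My first question is whether those opening five minutes represent rest. They might not if the solution contained calcium, because the 20 µM CaCl₂ in some opening buffers is enough to make guard cell nuclei fluctuate. This recipe has none, and calcium is only added after the treatment has ended. That source of background is absent, so I can use the baseline as recorded and do the ordinary analysis.

For each nucleus, I will average the 30 baseline frames to get F₀ and calculate y = (F − F₀)/F₀. I will count rises and falls of at least 0.5 as peaks, after checking that this clears the noise. ABA responses are irregular, so I also want the area under each trace, which is the sum of (y₁ + y₂)(t₂ − t₁)/2 over consecutive frames.

The final calcium step stays out of both measures and simply tells me whether silent nuclei had a working sensor. Then I will compare ABA with vehicle and write it up.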